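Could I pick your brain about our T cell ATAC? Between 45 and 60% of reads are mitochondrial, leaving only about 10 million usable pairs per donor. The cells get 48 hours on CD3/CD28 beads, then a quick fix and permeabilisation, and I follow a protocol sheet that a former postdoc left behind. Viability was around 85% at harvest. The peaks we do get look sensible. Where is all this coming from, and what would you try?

My best bet is the fix and permeabilisation step. Fixation keeps mitochondria in the cell through lysis, and their nucleosome-free DNA is an excellent Tn5 substrate. Protocols for mitochondrial genotyping do this deliberately, so your sheet may descend from one. Activation adds to the problem by increasing mitochondrial mass.

I'd try these in order:

1. Drop the fixation and use Omni-ATAC. Remove the beads, then lyse 50,000 cells for 3 minutes on ice in 50 µl of resuspension buffer with 0.1% NP-40, 0.1% Tween-20 and 0.01% digitonin. Tagment for 30 minutes at 37 °C in the Omni mix. If you fix for scheduling reasons, cryopreserve live cells instead.

2. Check the wash after lysis, since older protocols omit it. Add 1 ml of cold buffer with 0.1% Tween-20 alone, spin at 500 g for 10 minutes at 4 °C, and remove all the supernatant, which carries the released mitochondria. NP-40 alone with no wash can give your numbers even without fixation.

3. Remove dead cells if background remains. At 85% viability they're probably a minor contributor, but a live sort or DNase pretreatment helps. Wash out the DNase thoroughly before lysis.

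To separate the causes, split one donor three ways: the current sheet, the sheet without fixation, and unfixed Omni. About a million read pairs each will show the mitochondrial fraction and TSS enrichment. I'd hope for under 20% with Omni, often much less. Count the cells after bead removal, because activated cells cling to beads and clump.

If you must fix, try isolating and washing the nuclei first, then using 0.1% formaldehyde for 5 minutes. If your sheet tagments at 55 °C, also try 37 °C, which can reduce mitochondrial reads in fixed samples, though it may cost some promoter signal.

Your existing libraries are probably usable. If nuclear duplication is low, sequence deeper, or use Cas9 depletion of mitochondrial fragments first if you have many libraries. Switch protocols between cohorts if you can, since a change midway will introduce a batch effect.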